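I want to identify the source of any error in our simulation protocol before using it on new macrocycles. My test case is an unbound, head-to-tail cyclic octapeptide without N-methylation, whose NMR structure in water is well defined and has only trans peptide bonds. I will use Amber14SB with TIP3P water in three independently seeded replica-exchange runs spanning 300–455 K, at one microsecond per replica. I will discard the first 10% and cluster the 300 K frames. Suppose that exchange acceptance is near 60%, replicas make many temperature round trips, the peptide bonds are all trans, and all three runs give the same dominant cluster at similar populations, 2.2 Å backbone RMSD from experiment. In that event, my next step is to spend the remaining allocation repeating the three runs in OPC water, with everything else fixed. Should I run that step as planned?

Changing only the water is a clean test if water is the likely culprit, but it would use everything I have left. How far have I actually narrowed the cause? The peptide bonds are trans, as in the experiment, so a trapped cis isomer is excluded. There are no N-methyl groups needing special parameters and no binding partner to explain a different shape. Good acceptance and many round trips show that the temperature ladder works.

Agreement among three runs also argues for adequate sampling, though less decisively. A small ring changes shape through coupled backbone rotations, and differently seeded runs can share a barrier that none crosses. More importantly, my 2.2 Å describes only the dominant cluster at 300 K. I have not examined the smaller clusters, the hotter frames or the discarded first 100 nanoseconds for the experimental conformation.

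Those frames could change the diagnosis. If the runs repeatedly enter and leave that conformation but give it little weight, sampling has found it and the energy model disfavors it. Water might then matter, although Amber14SB's backbone torsions are at least as plausible a cause. If it never appears, or appears only at the start, I cannot yet distinguish an unfavorable structure from one that is hard to reach. And if it forms a substantial second cluster, the error may be small, since a twofold population difference is only about 0.4 kcal/mol. NMR observables are ensemble averages, so that mixture might even fit the measurements.

In any of these cases, OPC could return the same dominant cluster. I would then have exhausted the allocation without knowing whether to blame sampling, the peptide parameters or my comparison. I do not know which applies, but the saved trajectories can narrow it almost for free.

I will hold the OPC runs. First I will calculate RMSD to the NMR structure for every saved frame, following each replica through time, to establish whether it visits that conformation and how often it returns.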